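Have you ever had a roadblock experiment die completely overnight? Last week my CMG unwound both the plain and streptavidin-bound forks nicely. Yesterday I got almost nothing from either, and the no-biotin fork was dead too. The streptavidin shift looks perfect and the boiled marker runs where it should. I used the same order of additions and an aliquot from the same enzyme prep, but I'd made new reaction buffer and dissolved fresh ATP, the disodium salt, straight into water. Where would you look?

My best bet is the ATP. The disodium salt is acidic in water, and at millimolar concentrations it can pull a lightly buffered reaction out of CMG's working range. Losing both forks with normal gel controls points to the shared reaction mix.

I'd check in this order:

1. Spot the ATP stock and a complete mock reaction on pH paper. Unneutralised stock will be around pH 3. Remake it at 100 mM, bringing it to pH 7 to 7.5 with NaOH before making up the volume. Check the concentration at 259 nm (extinction coefficient 15,400 per molar per cm) and freeze small aliquots.
2. Review the new buffer for missing magnesium, wrong pH or a salt dilution error. About 10 mM magnesium acetate with 2 to 5 mM ATP is typical. Remake it if in doubt, including fresh DTT and your usual BSA.
3. Suspect the enzyme aliquot last, since a single tube can thaw or be mishandled. Try another one.

The quickest test is four reactions on the plain fork, crossing old and new buffer with old and new ATP, all from one enzyme aliquot. If the old stocks are gone, borrow working ones or use commercial neutralised ATP. Add a fifth with trusted reagents and a different aliquot. If only that works, the first aliquot was bad. If everything fails, check the freezer history and try another prep.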